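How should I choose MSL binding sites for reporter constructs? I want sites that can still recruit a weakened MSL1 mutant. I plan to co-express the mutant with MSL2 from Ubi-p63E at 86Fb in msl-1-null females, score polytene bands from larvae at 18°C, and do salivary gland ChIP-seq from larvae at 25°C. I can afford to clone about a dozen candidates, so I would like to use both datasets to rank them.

The usual approach is to overlay bands and peaks and favor the sites found in both, but that treats the datasets as though they came from the same protein dose. Occupancy depends on how much complex is available as well as on the site. If your two cultures differ in dose, some disagreements could have little to do with a candidate's quality.

There is a concrete reason to check. With wild-type MSL1 and MSL2-FLAG both driven by Ubi-p63E at 86Fb, adult msl-1-null females have more of the two proteins at 18°C than at 25°C. The familiar GAL4/UAS rule of less protein in the cold fails there. The increase is unconfirmed in glands and for mutant MSL1, so do not presume either that it applies or that your levels are equal.

Before ordering primers, do the following.

1. Arrange for the mutant and its wild-type control to share copy number and temperature in each assay.
2. Place half the vials from one cross at 18°C and half at 25°C.
3. Dissect female third-instar glands at a matching stage. Whole adults are easier to collect, but they cannot tell you what is in the glands.
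4. Load each extract at full, half and quarter strength on the same gel, with a total-protein stain as the loading reference.
5. Probe for MSL1 and its partners, including MSL2, and compare unsaturated lanes.
6. Repeat from an independent rearing if the samples differ.

With similar amounts, go ahead with your overlay. With a confirmed shift either way, your first option is to bring both assays to one temperature. Making spreads at 25°C will probably be the easier change. Then spend your twelve constructs on sites supported by both assays under that shared condition.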